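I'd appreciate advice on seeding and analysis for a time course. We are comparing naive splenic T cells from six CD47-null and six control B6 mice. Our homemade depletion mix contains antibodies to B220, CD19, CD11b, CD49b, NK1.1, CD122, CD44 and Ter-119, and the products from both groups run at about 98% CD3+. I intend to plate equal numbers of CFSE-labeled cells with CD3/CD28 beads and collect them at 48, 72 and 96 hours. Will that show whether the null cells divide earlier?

Yes, your design suits that question. CD47 comparisons can go wrong when NK removal depends only on CD49b, CD11b and B220, because immature NK cells slip through in greater numbers from null spleens and then divide in culture. Your mix also targets NK1.1 and CD122, which those cells carry, and your matching high purities agree with their removal. You can use your counts as they stand.

Seed 100,000 live cells per well, counted after the final CFSE wash, and keep the bead-to-cell ratio constant. Prepare separate wells for each harvest so that sampling does not disturb the later ones. Process null and control mice together, and include unstimulated cells to mark generation zero.

At each time point, remove the beads, add a viability dye and acquire live singlets with the same cytometer settings. Report the percentage divided and the division index for each mouse. Analyze genotype and time with mouse as a repeated measure. An earlier start should be clearest at 48 hours, since both groups may have largely divided by 96.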